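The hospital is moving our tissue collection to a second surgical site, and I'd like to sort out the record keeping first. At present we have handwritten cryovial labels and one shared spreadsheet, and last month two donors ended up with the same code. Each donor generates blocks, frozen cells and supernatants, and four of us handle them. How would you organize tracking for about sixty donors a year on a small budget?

I'd use REDCap, if your institution hosts it, together with printed barcode labels. It's usually free or cheap for researchers, logs changes and assigns record numbers automatically, which prevents duplicate codes.

Use one donor sequence across both sites, and issue a number only when the tissue is registered. Give every block and tube its own ID, such as D0061-012. Keep names and hospital numbers in a separate, restricted linking log, as your ethics approval specifies.

You need just two forms. The donor form holds site, consent status, and collection and receipt times. A repeating sample form holds type, amount, date, handler, box, position and whether it has been used. Give each site prenumbered collection kits, so tissue arriving after hours has a unique identifier until it's registered.

Spend the money on a thermal transfer printer, liquid nitrogen rated labels and a 2D scanner, roughly $600–1,000 altogether. Print readable text beside each barcode.

Without REDCap, a form feeding a protected spreadsheet with automatic numbering will handle sixty donors. Dedicated inventory software becomes worthwhile if several labs share the samples.

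Before the move, have all four people process a mock donor, and name one to check twenty tubes each quarter. Set aside the samples sharing last month's code until records or STR typing establish whose they are.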